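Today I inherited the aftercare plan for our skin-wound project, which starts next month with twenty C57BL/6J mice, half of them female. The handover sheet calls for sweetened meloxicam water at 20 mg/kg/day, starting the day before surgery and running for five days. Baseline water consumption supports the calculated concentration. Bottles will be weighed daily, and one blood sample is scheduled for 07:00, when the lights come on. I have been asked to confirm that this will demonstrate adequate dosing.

That 07:00 sample comes straight after the night's drinking, when levels should be high. It would reassure me whatever happened later, and so would the bottle weights. I need to know what is left at 19:00. Using meloxicam's mouse half-life of 2.3 hours and assuming no daytime drinking, I get 0.5^(12 ÷ 2.3), or roughly 3%. Occasional sips will help a little, but I expect hours below the estimated therapeutic range. Starting a day early cannot build a reserve of something cleared so quickly.

I cannot say for sure that they would be in pain, since the range is extrapolated from cats and dogs. Still, five days at this dose can injure the gut and make mice seriously ill, with my females most at risk. That rules out both keeping the dose and raising it.

I will ask our veterinarian about carprofen water, plus separate perioperative cover. Our pilot should include both sexes, blood at 07:00 and 19:00 on an early and a late day, and stomach and small-intestine histology. I will also assess pain, including in treated, unwounded mice, so I can recognize drug effects.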